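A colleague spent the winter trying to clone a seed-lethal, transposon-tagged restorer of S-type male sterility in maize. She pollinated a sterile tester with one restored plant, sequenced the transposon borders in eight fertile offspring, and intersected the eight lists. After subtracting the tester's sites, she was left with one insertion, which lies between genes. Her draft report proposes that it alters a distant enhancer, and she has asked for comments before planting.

The enhancer proposal is premature, because the intersection may have deleted the real gene. Any pollen grain that acquires a fresh restoring mutation can sire a fertile plant, and many genes can mutate this way. One such offspring among the eight would erase the causal insertion from her list.

She should rerun the comparison, accepting seven of eight. If 4% of offspring are exceptions, her original rule fails with probability 1 − 0.96^8, or more than a quarter of the time. Permitting one absence lowers that to about 4%. The assumed rate is only a working guess, which genotyping a bigger family will improve.

The intergenic site can stay, but its perfect score does not eliminate the others. For each promising addition, she should verify the missing insertion by PCR, then cross that plant with a CMS-S heterozygote for the original restorer. An ear with about half defective kernels shows allelism and argues against the candidate. A normal ear means the plant has its own restorer and should be set aside. Naming the gene will still require recombinants and independent alleles.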